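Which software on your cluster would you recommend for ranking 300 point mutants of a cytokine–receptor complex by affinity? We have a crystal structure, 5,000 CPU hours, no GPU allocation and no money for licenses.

I can't see what is installed on the cluster, but I'd use Rosetta flex ddG, which runs on CPUs, was developed for interface mutations and is free for noncommercial use. Check with "module avail" or your administrator.

You have about 16 CPU hours per mutant, which the standard protocol could exceed, so work in stages:

- Prepare the structure by keeping the relevant chains, repairing missing side chains and checking disulfides.
- Time a pilot of ten mutants, ideally some with measured affinities.
- Screen all 300 with about 10 models and 10,000 backrub steps each, as single-core array jobs.
- Rerun the best 30 to 50 with the standard 35 models and 35,000 steps, ranking by mean binding ΔΔG.

FoldX, free under its academic license, is better if you need results today. Run RepairPDB, BuildModel with five runs, then AnalyseComplex. It also provides a useful check for mutations that destabilize the isolated protein. Its accuracy can depend on how the models were built, so if it tracks measured affinities poorly, try averaging it over your Rosetta models, after RepairPDB, before dropping it.

If your work is commercial, both normally require payment. In that case, look at EvoEF2, which is fast and freely available, though cruder. Free energy simulations for 300 mutants are beyond your budget.

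Expect errors around 1 kcal/mol, and worse for proline, glycine and charge changes. Treat the ranking as tiers, and choose mutants across several positions for testing.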